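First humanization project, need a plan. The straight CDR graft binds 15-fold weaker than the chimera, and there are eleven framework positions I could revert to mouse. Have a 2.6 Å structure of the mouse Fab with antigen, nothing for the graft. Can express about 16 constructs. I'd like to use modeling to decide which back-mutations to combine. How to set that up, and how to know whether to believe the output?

Use modeling to group the eleven positions, and let the constructs decide between them. Your 15-fold loss is only 1.6 kcal/mol, close to the error of energy calculations.

1. Inspect each position in the mouse structure, checking the density, since side chains can be ambiguous at 2.6 Å. Prioritize antigen contacts, CDR support and VH/VL packing. Usual suspects include Kabat H48, H49, H71, H73, H78, H93, H94, L36, L46, L49 and L71.

2. Build the graft on the mouse complex, then model each reversion. Relax all identically, for example with restrained Rosetta FastRelax and 20 models each. Look for clashes, cavities and lost hydrogen bonds, since interface scores miss indirect effects.

3. Express the chimera, the straight graft and the graft with all eleven reversions as controls.

4. Add one construct with your top five reversions, five that each omit one of those, and two with all heavy or all light reversions. Measure them together by SPR or BLI.

5. Spend the remaining five on minimal combinations, aiming for within two- to threefold of the chimera with good stability and SEC profiles.

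Believe the model if it consistently favors mouse over graft for a visible structural reason and predicts which omissions hurt. This tests the model builder and score together, so if models built outside Rosetta fail, see whether rebuilding in Rosetta from the same template helps before rejecting the score.

If only the full revertant recovers, test the other six positions. If even that fails, recheck your CDR boundaries, then try another acceptor germline.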